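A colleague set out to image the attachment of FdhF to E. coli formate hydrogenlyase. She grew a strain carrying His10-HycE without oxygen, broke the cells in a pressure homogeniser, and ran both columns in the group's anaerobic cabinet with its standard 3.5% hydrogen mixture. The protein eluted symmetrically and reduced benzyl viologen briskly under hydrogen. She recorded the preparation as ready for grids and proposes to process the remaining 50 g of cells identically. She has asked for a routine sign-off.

The scale-up should wait, because neither of her checks reports on FdhF. The hydrogenase core can be uniform and highly active without it, and that is the expected product of a hydrogen-containing cabinet. She should inspect a gel, where FdhF will probably be a trace at most. Switching to sonication would not help.

The essential change is to do everything after harvest in air, including grid preparation. Part of the population then keeps FdhF. Hydrogen is a substrate and may loosen the subunit by reducing a metal site in HycF, although that explanation is unproven.

I recommend the following repeat. She should homogenise 10–20 g of her cells in 20 mM Tris pH 7.5 with 200 mM NaCl and 1 mM DTT. A 15-minute spin at 4,000g clears the lysate, and an hour at 100,000g sediments the membranes. These need one hour in 0.5% LMNG, with the detergent lowered to 0.005% for the columns. Nickel loading and washing both use 50 mM imidazole, and the complex should emerge at roughly 70–300 mM. After sizing without imidazole, she should discard the later major species, which has shed HycC and HycD, and keep the earlier one.

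Sign-off should depend on an 80 kDa band that co-elutes with the Hyc proteins and is identified as FdhF by mass spectrometry. A substoichiometric band is acceptable. She should quantify the recovery before using the rest of the paste.

She should also expect only about a twentieth of her former hydrogen-uptake activity. Oxygen appears to harm the [NiFe] site and neighbouring cluster, and some complexes lose the membrane arm. Her report must attribute the anticipated HycB and HycF contacts to air-exposed material and qualify conclusions about the damaged regions.

Support for this approach is limited to one laboratory, so she should run old and new samples side by side. The existing batch remains useful for hydrogenase assays.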